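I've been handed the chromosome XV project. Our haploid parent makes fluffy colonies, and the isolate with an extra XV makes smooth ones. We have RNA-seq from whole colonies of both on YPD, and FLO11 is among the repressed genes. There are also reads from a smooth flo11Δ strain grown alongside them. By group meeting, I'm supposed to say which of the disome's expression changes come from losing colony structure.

Can flo11Δ answer that? It loses structure, but deleting FLO11 also shifts many genes, including its own regulators TEC1 and MGA1. My disome represses FLO11, so the two could match even if shape contributes very little. For now, overlap means only that deleting FLO11 reproduces those changes.

I need a smooth strain that still expresses FLO11. I'll make two independent cis3Δ isolates in the parent and sequence them with the parent, the disome and two flo11Δ isolates. Support for cis3Δ comes from one background, so I must confirm that ours turn smooth and keep most of their FLO11 transcript.

I'll normalize without XV, calculate log2 fold changes against the parent, and subtract one for the disome's XV genes. The quietest equally smooth mutant gives my best morphology estimate, because anything caused by smoothness should appear there too.

Then I'll compare magnitudes among the disome's strongest responders. Similar changes in every smooth strain are morphology candidates. Those shared only with flo11Δ are consistent with reduced Flo11, and disome-only changes suggest other effects of XV.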